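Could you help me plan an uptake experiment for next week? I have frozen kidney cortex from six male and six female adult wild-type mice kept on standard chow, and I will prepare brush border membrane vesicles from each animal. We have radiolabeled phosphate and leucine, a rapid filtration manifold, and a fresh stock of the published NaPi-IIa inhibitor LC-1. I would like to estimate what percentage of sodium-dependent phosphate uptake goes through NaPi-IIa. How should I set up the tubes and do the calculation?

You can use the LC-1-sensitive fraction as your estimate. LC-1 also blocks NaPi-IIb and NaPi-IIc, which matters in human kidney vesicles, where they carry roughly 20–40% of sodium-dependent uptake and a selective inhibitor such as BAY-767 is needed. Your vesicles come from normal adult mice, in which those transporters carry almost none, so LC-1 alone will do.

1. Prepare each animal's vesicles separately and measure their protein content. Frozen cortex is suitable.
2. Run a short time course to confirm that uptake is linear. Ten seconds at 25°C and pH 7.4 should work.
3. Titrate LC-1 in your vesicles from 1 nM to 100 µM and look for a plateau. Expect the strongest inhibition with 100 µM in the uptake solution. The compound will not dissolve above that.
4. Divide each preparation between vehicle and your chosen LC-1 concentration. Run both in triplicate in NaCl and in KCl uptake solution, making twelve tubes per mouse, all with 1% DMSO.
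5. Stop uptake with ice-cold stop solution, filter, wash and count. Express the results per milligram of protein.
6. Subtract each treatment's mean KCl uptake from its mean NaCl uptake. Call the vehicle result V and the LC-1 result P.
7. Calculate 100 × (V − P)/V for each mouse, and summarize males and females separately.
8. Confirm that LC-1 changes neither phosphate uptake in KCl nor sodium-dependent leucine uptake. A change would suggest a general effect on the vesicles or their sodium gradient.

Expect a share of around 80%. If the titration has not leveled off at the solubility limit, your figure may be low. Report it as LC-1-sensitive SLC34 activity, which in these animals is a good estimate of the NaPi-IIa share.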